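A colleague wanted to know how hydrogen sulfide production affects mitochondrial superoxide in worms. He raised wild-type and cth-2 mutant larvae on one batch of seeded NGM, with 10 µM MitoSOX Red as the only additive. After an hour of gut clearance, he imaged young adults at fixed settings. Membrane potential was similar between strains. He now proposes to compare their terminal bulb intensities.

His comparison can go ahead as planned. Staining during growth misleads when a compound on the plate, such as 100 µM sodium GYY4137, quenches MitoSOX and deprives one group of working probe. Here the manipulation is genetic, and both strains had identical plates with no donor. There is therefore no compound to test for compatibility or to separate from the dye.

He should measure the bulbs in raw images, subtract each strain's autofluorescence, and compare across independent replicates, supporting any difference with a second redox readout as usual.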